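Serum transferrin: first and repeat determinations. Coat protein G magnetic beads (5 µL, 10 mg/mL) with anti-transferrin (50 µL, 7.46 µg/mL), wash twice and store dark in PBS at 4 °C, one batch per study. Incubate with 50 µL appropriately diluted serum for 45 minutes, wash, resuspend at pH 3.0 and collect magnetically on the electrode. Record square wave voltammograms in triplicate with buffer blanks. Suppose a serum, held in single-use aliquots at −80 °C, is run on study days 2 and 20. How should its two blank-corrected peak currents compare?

A false difference between the two days, with tight triplicates and normal blanks, would most plausibly trace back to capture. Buffer blanks contain no transferrin, and triplicates share the same bead batch, so neither would reveal a loss of binding activity. The serum is an unlikely source, since transferrin is stable at −80 °C and single-use aliquots avoid repeated thawing.

The question is therefore how much activity the beads could lose in 18 days. To stand out from ordinary between-day variation, the loss would need to be roughly 10 to 20% or more. IgG and protein G are both robust proteins, and cold, neutral PBS is a mild environment in which antibodies commonly remain active for weeks to months. Drying, freezing or microbial contamination could damage the beads, but nothing described suggests any of these.

Because the attachment is noncovalent, antibody could also leave the beads without denaturing. Each preparation offers about 0.37 µg of antibody to 50 µg of beads, a reasonable loading. Protein G holds suitable IgG tightly at neutral pH, and in a closed tube any antibody that dissociates can rebind. Competing serum IgG appears only during the 45-minute incubation, and the acid that disrupts binding appears only at readout. Both exposures are the same on each day, and neither touches the stored stock. Substantial loss that depends on bead age is therefore unlikely.

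The two blank-corrected peak currents should agree within normal between-day precision, with no appreciable systematic fall on day 20. Using one refrigerated bead batch over this interval is reasonable.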